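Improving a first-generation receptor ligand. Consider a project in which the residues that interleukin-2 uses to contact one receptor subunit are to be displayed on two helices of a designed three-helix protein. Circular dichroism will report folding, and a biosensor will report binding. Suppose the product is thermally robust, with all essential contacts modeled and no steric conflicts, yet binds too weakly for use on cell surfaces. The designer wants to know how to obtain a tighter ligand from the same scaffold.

Designers commonly concentrate changes around the binding motif and regard remote crosslinks as affecting stability alone. This reasoning can exclude the best variant. A single disulfide far from the motif can raise apparent affinity more than tenfold, taking a graft from undetectable submicromolar binding into the nanomolar range. It can outperform pairs in or beside the motif, even when the parent melts near 70°C. Thermal stability is a poor guide in itself, as a bundle may remain helical at 90°C and not bind.

Fastening the helices together may help the motif adopt its binding shape more often, although this explanation has not been tested. The effect itself is established for one far-end pair in a designed three-helix bundle, which justifies including such a site in a broader search.

Begin by listing positions at a suitable distance for disulfide bonding, excluding residues that touch the receptor. Choose several pairs distributed along the bundle. Most importantly, include a pair made entirely of scaffold positions that joins the far ends of the motif-bearing helices. Place each pair in a separate construct, since additional cysteines invite mispairing.

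Next, express the variants, allow oxidation, and purify the monomers. Verify each on a non-reducing gel, because disulfide-linked dimers could engage two receptors on the sensor and exaggerate affinity.

Measure a concentration series for every variant, including any intended only to improve stability. Run the parent as the baseline and interleukin-2 as the positive control. Failure of that control calls for fixing the assay. A successful variant may still fall well short of the natural protein.

If none improves on the parent, confirm that the disulfides formed, then test other positions or redesign the graft. If one does, check its affinity in solution before quoting the sensor value, and rerank in solution if the advantage is lost. Carry forward the tightest binder, wherever its disulfide lies.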